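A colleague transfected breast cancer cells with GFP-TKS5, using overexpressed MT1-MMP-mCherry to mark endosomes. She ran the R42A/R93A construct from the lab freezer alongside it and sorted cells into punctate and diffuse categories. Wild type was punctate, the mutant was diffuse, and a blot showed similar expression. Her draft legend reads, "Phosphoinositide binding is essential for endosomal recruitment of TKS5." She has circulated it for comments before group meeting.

The figure supports only a requirement for an intact PX domain, because that construct loses two separable activities. R42A accounts for the loss of detectable phosphoinositide binding, but retains MT1-MMP association and lowers recruitment only slightly. R93A binds lipids fairly well, yet loses both association and recruitment. Her marker is therefore probably her recruiter, which an expression blot could never reveal.

The priority is to repeat the experiment with each single mutant, alongside lipid strips and MT1-MMP co-immunoprecipitations for full-length TKS5 and its PX domain. She should hold expression of both proteins steady and measure intensity within segmented endosomes, since her two categories would hide a modest reduction.

Two independent checks should follow. She can film wild type for 15 minutes after adding 6 µM SAR405 to deplete endosomal PI3P, expecting the invadopodial pool to persist. She can also compare full-length and tail-deleted MT1-MMP in knockout cells, where endogenous protein cannot mask the tail requirement.

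If these agree, the legend can say that both inputs contribute. It should allow that the association may be indirect and that lipids could matter more without MT1-MMP overexpression.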